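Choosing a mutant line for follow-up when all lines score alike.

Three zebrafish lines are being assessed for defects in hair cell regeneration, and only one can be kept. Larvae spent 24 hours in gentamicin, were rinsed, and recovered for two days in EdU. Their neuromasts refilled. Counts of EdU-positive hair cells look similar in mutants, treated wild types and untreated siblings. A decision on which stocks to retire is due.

Calling these mutants normal could discard a real defect, because even wild types show no induced labeling. Their precursors probably completed S phase before EdU arrived, while untreated fish gained label through growth.

To fix this, repeat at 4 days post fertilization with 200 µM gentamicin and 500 µM EdU together for 24 hours, followed by 48 hours in plain medium. Give controls EdU alone. Choose among lines only once treated wild types clearly exceed controls. Evidence for this failure is only qualitative, so check it by running your original schedule alongside.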